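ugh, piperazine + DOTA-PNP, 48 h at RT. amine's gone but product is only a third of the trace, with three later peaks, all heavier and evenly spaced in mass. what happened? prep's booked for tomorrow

Most likely those peaks are your product carrying one, two and three extra nitrophenyl groups, presumably as esters of DOTA's three remaining acids. Heating converts them into product, so don't acidify or concentrate yet, as removing the base should slow their cleavage.

The mass spacing will tell you, once you have allowed for charge states:

1. If it is 121 (60.5 for doubly charged ions), that confirms it. Stir the reaction mixture at 70 °C for about 3 hours today, trying an aliquot first if your ligand may not tolerate warm base. LC-MS should show the later peaks disappearing as the product grows. If they persist, keep heating with hourly checks, stopping if anything degrades. For a heat-sensitive ligand, try an aliquot in aqueous carbonate at pH 9 to 10 for an hour or two instead.
2. If it equals your amine's mass minus 18, you have two, three and four ligands on one DOTA. These are stable amides, so you can't turn them back into product.
3. If it is 386, extra DOTA has added, though that would usually elute earlier. The same carbonate test shows whether it is cleavable.

Keep the prep slot either way. After any treatment, cool, quench with a little water, acidify to about pH 3 and freeze it. Tomorrow, dilute to below 10% organic solvent, check that nothing precipitates, and run a shallow C18 gradient with 0.1% TFA, scouted analytically first. Your product should come off ahead of any heavier species, but watch for nitrophenol, which absorbs near 315 nm and turns yellow in base.

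You may also have more than the trace suggests, because species carrying nitrophenyl groups or several ligands absorb more per molecule.

For the repeat, check for the 121 series once the amine is gone and heat if it is there. If the problem was several ligands on one DOTA, add the amine slowly to about 3 equivalents of ester with DIPEA, check by LC-MS hourly at first, and quench when those peaks start gaining. Run LC-MS on the reagent too, looking for diester 121 above the parent. If the ladder persists, use DOTA tris-tert-butyl ester with HATU, then TFA, since it has only one arm free to react.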